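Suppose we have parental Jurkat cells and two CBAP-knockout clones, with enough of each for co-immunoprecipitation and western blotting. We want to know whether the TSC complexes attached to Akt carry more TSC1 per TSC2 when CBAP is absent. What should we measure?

An eluate contains whatever its bait holds. TSC2 bait therefore samples complexes with or without Akt, whereas Akt bait selects the minor fraction we are asking about. The choice matters: CBAP knockout raises TSC1 in Jurkat pan-Akt pulldowns while TSC1, TSC2 and TBC1D7 pulldowns look unchanged, probably because unaltered complexes dominate them.

Within an Akt eluate, TSC2/Akt tracks how much binds, and TSC1/TSC2 tracks its makeup. A shift in the second ratio with the first steady therefore means altered composition. So precipitate with pan-Akt antibody beside IgG, blot all three proteins, and compare both ratios across the lines.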